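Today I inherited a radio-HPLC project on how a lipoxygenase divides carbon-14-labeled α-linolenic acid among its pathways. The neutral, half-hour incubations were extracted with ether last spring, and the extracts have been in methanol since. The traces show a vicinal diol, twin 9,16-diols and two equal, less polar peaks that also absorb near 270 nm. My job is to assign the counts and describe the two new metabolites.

Those twins may come from the solvent. The 15,16-epoxytriene apparently lasts far longer than leukotriene A4, long enough to be extracted, and methanol slowly opens it to two equal 9-methoxy-16-hydroxy isomers. Counting diols alone would shortchange that pathway.

I will repeat the incubation unlabeled and compare fresh extract with portions stored in methanol and dry acetonitrile, since survival is inferred from just one enzyme system. If the pair grows only in methanol and has mass 410 as silylated methyl esters, I will report it as artifact and add its counts to the hydrolysis diols.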